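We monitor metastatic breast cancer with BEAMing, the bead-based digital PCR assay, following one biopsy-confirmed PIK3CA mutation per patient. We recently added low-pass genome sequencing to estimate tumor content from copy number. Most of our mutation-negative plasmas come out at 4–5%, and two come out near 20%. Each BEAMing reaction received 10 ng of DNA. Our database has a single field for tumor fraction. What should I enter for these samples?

The cluster and the two high samples probably need different entries. BEAMing, like ddPCR, reports on the locus you targeted, so entering twice its detection limit could erase real tumor signal. Copying every sequencing estimate is also unsafe. ichorCNA can settle near 5% in low-burden plasma even with 6× coverage, low-purity starting values and a normal panel. Elsewhere it goes below 3% or reaches zero, so you cannot borrow another lab's cutoff.

1. Find your floor first, because everything else depends on it. Process healthy plasmas that are absent from your reference panel and patient plasmas known on other grounds to have little tumor DNA. Donors alone may give an optimistic answer.
2. Split the BEAMing-positive samples into quartiles by allele fraction and correlate the assays within each. A pooled correlation can hide failure at the bottom. If sequencing stays at 4–5% as allele fractions fall, enter "unquantifiable" for your cluster. Any zeros would not prove absence either.
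3. If 20% is well clear of your floor, enter those two values provisionally. Look for matching gains and losses in the biopsies and neighboring draws, and check the clinical course. Another copy number program using the same reads is not independent confirmation.
4. Test whether input explains the negatives. The chance of sampling no mutant copies is about exp(−300 × ng × expected allele fraction). For a diploid heterozygous mutation at 20% tumor fraction, that is exp(−300 × 10 × 0.10), effectively zero. Heterogeneity, clonal evolution and assay failure remain possible, but unproven.
5. If you need numbers below the floor, compute GC-corrected ratios of 100–150 bp to 151–220 bp fragments in 5 Mb bins. Train a random forest to predict allele fraction from their first two principal components, arm-level aneuploidy summaries and weights from a normal mixture fitted to fragment lengths. Double its output for approximate tumor fraction. Validate against BEAMing on entirely withheld patients, examining low values separately.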